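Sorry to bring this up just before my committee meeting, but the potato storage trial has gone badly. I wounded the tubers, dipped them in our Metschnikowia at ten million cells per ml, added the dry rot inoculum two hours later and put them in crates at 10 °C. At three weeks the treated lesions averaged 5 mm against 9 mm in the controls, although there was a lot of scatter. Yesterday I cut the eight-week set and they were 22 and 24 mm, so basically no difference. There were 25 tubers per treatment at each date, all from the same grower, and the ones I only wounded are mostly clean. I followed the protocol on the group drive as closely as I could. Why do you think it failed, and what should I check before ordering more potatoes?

My best bet is that the yeast delayed the rot, then Fusarium grew beyond its reach into the flesh. That needn't mean you made a mistake. Tell your committee you saw possible early suppression without lasting control.

Before ordering, check these:

1. Put a confidence interval on the three-week difference, since it may be noise.
2. Check the pathogen dose, because a heavy challenge can overwhelm yeast. Try 10,000 conidia per ml.
3. Plate a fresh dip and any leftover wound tissue on antibiotic agar. Low yeast counts suggest poor viability or persistence, respectively.

Then run a small pilot comparing ten and a hundred million cells per ml, applied 2 or 24 hours before challenge, with untreated and fungicide controls. Cut at three, five and eight weeks. If protection still fades, try curing at 15 °C for ten days before storage.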